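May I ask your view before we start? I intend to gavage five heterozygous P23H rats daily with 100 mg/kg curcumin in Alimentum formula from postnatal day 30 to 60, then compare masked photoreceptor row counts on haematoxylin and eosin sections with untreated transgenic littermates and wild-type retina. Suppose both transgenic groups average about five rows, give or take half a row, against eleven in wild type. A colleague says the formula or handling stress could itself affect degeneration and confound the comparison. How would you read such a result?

The wrong conclusion to worry about here would be calling curcumin ineffective when it can protect, so I would work backwards from the counts to see what could hide a benefit.

Your colleague is right that untreated littermates do not control for formula and gavage. To produce this result, however, those would have to destroy about as many photoreceptors as curcumin saved. Hiding a worthwhile rescue of two rows would take substantial retinal damage from infant formula and brief daily handling, plus a coincidental cancellation. That is unlikely in rats growing normally under the same lighting. A vehicle group would matter more if you saw a benefit and wanted to credit curcumin.

Timing could also limit rescue, since some cells are lost before day 30. But degeneration normally continues over this interval in heterozygotes, and five rows is well above the floor. The starting age limits the possible gain, so you should not expect a return to eleven rows, but strong slowing should still show.

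The step your controls cannot see is delivery. Oral curcumin is poorly absorbed and rapidly conjugated, so low retinal exposure is quite plausible. That could explain why the regimen failed, but it would not make the counts misleading about the regimen itself.

I would read this as a straightforward negative: 100 mg/kg daily in Alimentum from day 30 to 60 gave no detectable preservation of photoreceptor rows. If half a row is the between-animal standard deviation and you have five per group, the 95% interval on the difference is roughly ±0.7 row, which argues against a rescue of a row or more. I would not blame formula or stress. Measure retinal curcumin only if you want to distinguish inadequate delivery from inactivity of the compound.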